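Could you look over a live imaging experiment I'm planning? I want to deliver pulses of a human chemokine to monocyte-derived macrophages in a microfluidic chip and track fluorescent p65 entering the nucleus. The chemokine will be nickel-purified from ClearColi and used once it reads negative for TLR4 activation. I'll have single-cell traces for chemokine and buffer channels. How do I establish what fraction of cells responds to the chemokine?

Qualify the protein before loading the chip. A p65 trace cannot tell you what triggered it, and the buffer channel contains nothing from the bacteria. TLR4-negative ClearColi protein strongly activates THP-1 NF-κB reporters with added TLR4, MD2 and CD14, and polymyxin B resin cuts that activity sharply. That is known for one cobalt-purified protein, so test your nickel preparation directly.

First, split off an untreated sample and treat a pilot portion with the resin. Measure recovery and make sure the chemokine still functions.

Next, bring both samples to the same protein concentration, so that losses cannot explain a difference. Give them to the engineered reporters for 24 hours, using 50,000 cells in 100 µl, with buffer, ultrapure LPS and lipopeptide controls. Insist on all three added genes. The parent cells react only weakly, however good their synthetic TLR2 ligand response looks.

If untreated chemokine is active, treat the batch, retest and image both versions, since the benefit in primary cells is unsettled. If activity remains, compare mammalian-made chemokine before reporting a responding fraction.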